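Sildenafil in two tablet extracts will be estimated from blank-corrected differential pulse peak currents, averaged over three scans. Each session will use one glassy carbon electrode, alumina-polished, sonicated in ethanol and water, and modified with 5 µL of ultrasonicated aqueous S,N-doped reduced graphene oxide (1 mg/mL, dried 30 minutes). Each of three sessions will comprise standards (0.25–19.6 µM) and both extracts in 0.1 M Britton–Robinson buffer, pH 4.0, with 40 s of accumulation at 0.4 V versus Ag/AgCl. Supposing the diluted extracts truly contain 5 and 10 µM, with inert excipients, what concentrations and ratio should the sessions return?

The extracts should read about 5 and 10 µM, since both lie well within the standards and inert excipients add no current. Drop-cast films vary in active area, so sensitivity may differ between sessions, which would bias the results if extracts were read against another film's calibration. Here, however, standards and extracts share one electrode, buffer and accumulation step in each session. A film giving 15% more current raises both alike, and the factor cancels. Each extract will be read from its own session's line, and all three sessions should return approximately 5 and 10 µM, a ratio of 1:2, within ordinary measurement scatter.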